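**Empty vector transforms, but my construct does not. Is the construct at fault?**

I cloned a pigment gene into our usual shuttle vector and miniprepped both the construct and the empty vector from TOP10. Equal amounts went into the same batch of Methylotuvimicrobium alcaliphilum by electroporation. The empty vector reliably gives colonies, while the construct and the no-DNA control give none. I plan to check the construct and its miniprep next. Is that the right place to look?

Check the construct and its preparation, as you planned. This pattern can mislead when the failing plasmid comes from a host without Dcm methylation, because even a sound construct may then fail in M. alcaliphilum. Both of yours came from TOP10, which is Dam⁺ Dcm⁺, so the ordinary interpretation holds.

Recheck the concentration, run a diagnostic digest and sequence the plasmid, including its replication region and marker. Then repeat with a fresh miniprep beside the empty vector. If verified DNA still fails, try a weaker promoter to test whether expression burdens the cells.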